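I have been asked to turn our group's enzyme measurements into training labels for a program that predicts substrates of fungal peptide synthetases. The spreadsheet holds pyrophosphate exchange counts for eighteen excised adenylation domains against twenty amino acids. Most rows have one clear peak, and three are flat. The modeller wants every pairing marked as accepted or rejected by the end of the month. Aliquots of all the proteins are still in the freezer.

If I mark those flat rows as rejected, I may teach the program to exclude true substrates. Exchange requires adenylation to run backwards, and a working domain might barely do so. I have no good estimate of how common that is, so I need a forward measurement.

I will thaw those three proteins and repeat the entire panel with 150 mM hydroxylamine to trap the adenylates, allowing 16 hours at 30 °C with ATP and magnesium. After adding acidic ferric chloride and centrifuging, I will read absorbance at 540 nm and subtract each substrate's enzyme-free blank. The best signal clearly above the control without amino acid earns a provisional label.

For a firm label, I want intact mass evidence of loading onto the domain's own phosphopantetheinylated carrier. One residue adds the amino acid's mass minus 18.01 Da. Excess substrate could give several additions and obscure that peak, so I will supply about two equivalents each of amino acid and ATP.

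Anything negative in both assays goes to the modeller as unknown, since misfolding, poor boundaries or an absent substrate could explain it.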